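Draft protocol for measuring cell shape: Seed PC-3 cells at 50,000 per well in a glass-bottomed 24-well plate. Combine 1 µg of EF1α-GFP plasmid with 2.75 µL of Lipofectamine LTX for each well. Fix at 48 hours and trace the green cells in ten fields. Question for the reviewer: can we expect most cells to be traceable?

Comments: The draft treats a generous supply of one ingredient as harmless. Surplus can, however, set off reactions that work against the product. A copper enzyme that cuts cellulose needs ascorbate, yet restarting a stalled reaction with fresh enzyme plus ascorbate can yield less than enzyme alone, probably because peroxide forms and damages it.

Your plasmid is similarly both necessary and costly, probably because it alerts DNA sensors that curb expression. Expect only about two cells in five to glow, leaving most untraceable.

PC-3 does better on far less DNA, with around 70% positive at 0.1 µg when the lipid is unchanged. Please revise as follows:

1. Test 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate.
2. Give every well 2.75 µL of lipid, and do not replace the missing DNA with carrier.
3. Score positive fraction, viable count and brightness at 24 and 48 hours.
4. Among the doses that label the most cells, use the lowest that gives clear outlines.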